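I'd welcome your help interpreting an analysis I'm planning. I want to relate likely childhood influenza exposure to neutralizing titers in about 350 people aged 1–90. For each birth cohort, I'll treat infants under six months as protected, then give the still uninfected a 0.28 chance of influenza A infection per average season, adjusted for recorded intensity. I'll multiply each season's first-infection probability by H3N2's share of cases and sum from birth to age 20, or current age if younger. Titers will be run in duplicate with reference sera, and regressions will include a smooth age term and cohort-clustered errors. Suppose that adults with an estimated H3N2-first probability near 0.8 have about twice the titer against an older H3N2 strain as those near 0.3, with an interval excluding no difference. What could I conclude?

Stopping at age 20 could omit late first infections, and unequally across cohorts. However, with a 0.28 seasonal risk, the fraction still uninfected is about 0.72 to the twentieth power, or roughly 0.1 to 0.2%. Even at half that risk throughout childhood, only about 5% would remain. Neither could materially alter a contrast between 0.8 and 0.3. Young children have incomplete sums because some really are uninfected, which does not affect the adults' estimates.

The compared adults also differ in birth year, and hence in age and the strains they encountered. The smooth term handles gradual age effects, while sharp historical changes in subtype circulation supply the contrast. Childhood exposure to viruses resembling the test strain would not necessarily cancel, however, and could contribute much of a twofold difference. That is still an early-exposure effect, but it limits attribution to the very first infection.

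The supported conclusion is that cohorts more likely to have met H3N2 first have about twice the age-adjusted titer against this older strain, consistent with lasting childhood imprinting. The cutoff does not undermine this. It remains a cohort-level association, and does not establish any individual's first infection or protection against H3N2 generally.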